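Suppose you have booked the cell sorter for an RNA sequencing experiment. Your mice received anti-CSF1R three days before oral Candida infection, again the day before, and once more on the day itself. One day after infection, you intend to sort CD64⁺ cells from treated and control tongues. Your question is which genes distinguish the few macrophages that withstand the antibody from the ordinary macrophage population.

Think about what will land in each tube. In the tongue, Langerin⁺ cells are CD64-high, although their expression of Zbtb46 marks them as dendritic cells. These are the cells that a four-day blockade removes. The macrophage-like Langerin⁻ CD11c⁺MHCII⁺ cells, which lack Zbtb46, persist in roughly normal numbers. So your control tube contains dendritic cells that your treated tube has largely lost, and you will read that change in composition as gene regulation in rare survivors. You borrowed both the marker and the expected depletion from other organs, and neither holds here.

Redesign the sort, beginning with the tissue. Cut away muscle, mince what remains, and free the intraepithelial cells with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I at 37°C for 45 minutes. Filter and stain, skipping the gradient.

Next, select live CD45⁺CD11c⁺MHCII⁺ events and split them four ways by CD11b and EpCAM, which stands in for Langerin when you need living cells. Use Ly6C and CCR2 to set apart incoming monocytes. They are still recruited, as are neutrophils, and can fill a gap left by CD11b-high residents. Label the CD11b-low EpCAM⁻ tube by phenotype alone, since high F4/80 combined with Batf3 dependence leaves its lineage open.

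Then count an unsorted aliquot with beads. Your reference is the infected, isotype-treated mouse, because infection alone shrinks the Langerin⁺ pool and expands the Langerin⁻ one. Include treated and untreated uninfected animals to examine residents directly. Accept the treatment when the Langerin⁺ population collapses, preferably in stained epithelial sheets too, and compare transcripts only within matching subsets.

Remember that this pattern has limited support, from one regimen at one time point. Modest losses remain possible, and macrophages outside this gate are uncharted. Count before you sequence.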